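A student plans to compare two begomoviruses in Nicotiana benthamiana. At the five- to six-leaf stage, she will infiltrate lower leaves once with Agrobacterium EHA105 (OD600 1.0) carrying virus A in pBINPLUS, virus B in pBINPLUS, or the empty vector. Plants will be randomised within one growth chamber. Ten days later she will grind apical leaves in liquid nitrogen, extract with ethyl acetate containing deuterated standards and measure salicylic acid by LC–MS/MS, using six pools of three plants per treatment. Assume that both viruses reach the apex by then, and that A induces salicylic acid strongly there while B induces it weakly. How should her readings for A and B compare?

My first question is how much of the apical salicylic acid could come from the inoculation itself. An OD600 of 1.0 is roughly a billion bacteria per millilitre, enough to provoke defences in the infiltrated leaves. However, the bacteria largely stay there, and she samples young leaves several nodes higher, ten days later, where the viruses are replicating. I would expect any remaining systemic response to the bacteria to be small beside strong viral induction. All groups also receive the same strain, density and backbone, so the empty vector measures that background. As a rough illustration, if baseline is one unit and the viruses add five and one, an extra half unit from the bacteria changes six versus two into 6.5 versus 2.5. The ratio narrows, but the order holds.

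Could the measurement flatten the difference? At roughly 0.05 to 5 µg of free salicylic acid per gram, a 100 mg sample contains 5 to 500 ng. That is far below the capacity of the ethyl acetate, and a hundredfold span fits an ordinary LC–MS/MS calibration. Deuterated standard corrects for recovery and ion suppression. Some hormone will be stored as glucoside and missed, but conjugation would have to absorb nearly all of A's extra production to erase the contrast, which is unlikely during continuing infection.

I expect her readings to be clearly higher for A than for B, with B slightly above, or perhaps indistinguishable from, the empty vector. The design should show that difference as planned.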